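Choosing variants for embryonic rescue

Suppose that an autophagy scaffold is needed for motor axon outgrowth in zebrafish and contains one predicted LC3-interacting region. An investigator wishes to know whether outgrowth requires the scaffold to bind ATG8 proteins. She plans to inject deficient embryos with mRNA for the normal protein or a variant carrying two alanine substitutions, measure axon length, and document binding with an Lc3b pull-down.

Successful rescue argues against a binding requirement only if the variant has actually lost binding, and one bait cannot establish this for a protein family. The human transcription factor LMX1B illustrates the difficulty. On overexpression in human cells, its double-alanine form associates poorly with LC3B, yet retains near-normal activity and binding to four of six paralogs. Whether a fish scaffold does likewise has to be measured.

Number the motif's aromatic residue 0. Prepare one variant with alanines at 0 and +3, and another lacking −1 through +8. In LMX1B, the latter substantially reduces binding across the family. Compare both with wild type in replicate pull-downs, using GFP-tagged versions of every zebrafish LC3 and GABARAP paralog in place of the human six. Include GFP alone, and adjust each signal for input and recovered bait.

Because losing ten residues may harm a scaffold in other ways, also examine the deletion's level, location and ATG8-independent interactions. Inject the variant that is strongly impaired with all of the wild type's ATG8 partners, choosing the substitution if both are. If neither is, return to site mapping before injecting embryos.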